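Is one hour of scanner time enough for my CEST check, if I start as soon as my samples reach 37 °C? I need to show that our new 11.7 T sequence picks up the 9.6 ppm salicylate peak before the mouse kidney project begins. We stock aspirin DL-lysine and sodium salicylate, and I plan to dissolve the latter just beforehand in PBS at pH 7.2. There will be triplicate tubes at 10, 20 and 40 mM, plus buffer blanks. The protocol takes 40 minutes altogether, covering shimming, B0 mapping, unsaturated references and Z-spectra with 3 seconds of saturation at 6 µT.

Forty minutes of protocol leaves twenty for loading and positioning, with shimming and B0 mapping already counted. The hour therefore depends mainly on whether freshly made tubes can give an interpretable answer on the first pass.

If the spectra showed nothing near 9.6 ppm, could the samples be responsible rather than the sequence? The signal comes from salicylate's hydrogen-bonded phenolic proton. In aspirin that position is acetylated, so fresh aspirin DL-lysine would need to hydrolyze before giving much contrast. You are using sodium salicylate, which has the proton as soon as it dissolves. It is also the salt of a fairly strong organic acid, so 40 mM should barely move PBS from pH 7.2.

Could the saturation miss it? At 11.7 T the offset is about 4,800 Hz, or 30,000 radians per second, comfortably above an exchange rate of the order of a few thousand per second or less. A 6 µT field corresponds to about 1,600 radians per second, enough for substantial labeling, and three seconds allows the effect to accumulate in water. Warming speeds exchange, but at these concentrations I would still expect contrast of several percent or more in the stronger tubes. A flat result would thus reasonably point toward the sequence.

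And if a peak does appear, what might counterfeit it? Direct water saturation is modest that far out and is shared by the blanks. Field offsets can create false asymmetry, but you have a B0 map. Uneven B1 or slight cooling could change the amplitude between tubes, yet neither should create a distinct dip at the expected offset that grows from 10 to 40 mM across triplicates and is absent from buffer. PBS also has no semisolid pool to contribute magnetization transfer. Kidney will be harder, but your present claim is only that the sequence detects the peak.

One hour should be enough. Dissolve the sodium salicylate as planned and start when the tubes reach 37 °C.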